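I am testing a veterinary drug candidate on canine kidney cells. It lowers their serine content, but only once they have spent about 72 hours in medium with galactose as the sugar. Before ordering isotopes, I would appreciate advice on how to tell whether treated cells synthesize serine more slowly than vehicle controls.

Most people would try ¹³C-glutamine first, but it barely labels the precursor, 3-phosphoglycerate. Your tracer can be a sugar the cells never grew on. At 72 hours, spike [U-¹³C₆]glucose into their existing medium and extract after 10 and 30 minutes. That is long enough to label the precursor, yet brief enough for an established block to remain visible. Compare M+3 fractions: strong, matching 3-phosphoglycerate labeling with less labeled phosphoserine and serine indicates impaired synthesis. Glucose could reverse some defects within minutes, so also measure those pools in unpulsed wells.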